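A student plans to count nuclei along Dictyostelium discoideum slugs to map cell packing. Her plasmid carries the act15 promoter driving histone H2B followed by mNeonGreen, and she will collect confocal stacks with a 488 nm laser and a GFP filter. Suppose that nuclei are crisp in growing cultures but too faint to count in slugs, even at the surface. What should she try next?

The same protein is being asked to persist in two very different kinds of cell. Its abundance depends on removal as well as synthesis, and differentiation can change either. If an exposed end begins to attract the disposal machinery, adjusting transcription may accomplish little.

Her fusion exposes the tail of mNeonGreen. Blaming act15 could cost her weeks of cloning, while counting only the visible nuclei would make the tissue seem loosely packed.

With its C-terminus free, mNeonGreen can lose most of its fluorescence between growth and the slug stage, probably because it is degraded. The coaA promoter evens out expression but does not restore this signal, whereas the yellow protein Achilles stays bright under either promoter. Experience varies among labs, so she should test the explanation on her histone.

She should keep act15 and build H2B-Achilles, which suits her existing optics. If the histone tolerates an N-terminal tag, she should also build mNeonGreen-linker-H2B, although reversal is known to help only with Lifeact. For each construct, she divides median background-subtracted intensity in about ten slugs by that in growing cells. If the original falls far below Achilles, she replaces it with the better of the new fusions.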